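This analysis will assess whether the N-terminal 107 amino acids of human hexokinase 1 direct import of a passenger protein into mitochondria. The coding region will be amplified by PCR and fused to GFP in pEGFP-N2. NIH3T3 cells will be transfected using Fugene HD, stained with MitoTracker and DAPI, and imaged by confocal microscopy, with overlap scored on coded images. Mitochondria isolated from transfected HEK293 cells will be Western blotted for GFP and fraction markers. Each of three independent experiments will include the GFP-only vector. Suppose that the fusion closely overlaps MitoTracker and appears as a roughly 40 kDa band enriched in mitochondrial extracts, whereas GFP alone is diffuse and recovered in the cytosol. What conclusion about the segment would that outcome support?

Hexokinase 1 normally sits on the cytosolic face of mitochondria. Its hydrophobic N-terminus, roughly the first 15 to 20 residues, inserts into the outer membrane and associates with VDAC. The tested segment contains this anchor, so it would be expected to hold GFP outside the organelle.

Would these assays distinguish that from import? Confocal resolution is roughly 200 nm, whereas only a few tens of nanometres separate the surface from the matrix, and anchored protein pellets with mitochondria just as imported protein does. The 40 kDa band simply fits the intact fusion.

The outcome would therefore support the conclusion that the segment is sufficient to target GFP to mitochondria, but would not establish import. To assess that, intact mitochondria will be treated with proteinase K, with and without detergent, and blotted for GFP, Tom20, and intermembrane space and matrix markers. Loss of the fusion band alongside Tom20, with internal markers preserved, is expected and would indicate surface anchoring. Protection until detergent is added would support import.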